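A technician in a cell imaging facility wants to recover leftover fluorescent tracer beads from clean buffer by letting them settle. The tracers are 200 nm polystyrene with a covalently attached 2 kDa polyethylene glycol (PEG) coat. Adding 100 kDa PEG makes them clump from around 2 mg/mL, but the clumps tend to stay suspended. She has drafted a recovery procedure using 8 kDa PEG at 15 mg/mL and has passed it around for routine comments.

Scaling by overlap concentration is the natural first move, and it gives her roughly sevenfold increase. Yet 15 mg/mL is probably about six times too low. With coated beads like these, short PEG takes around 40–50 times the long-chain mass dose, or 80–100 mg/mL, perhaps because it penetrates the coat. Above onset, the tracers should settle quickly. Since this guide comes from just one particle type, she should first use 300 mg/mL stock to bring small aliquots to 40–150 mg/mL, then choose a dose that reliably produces sediment.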